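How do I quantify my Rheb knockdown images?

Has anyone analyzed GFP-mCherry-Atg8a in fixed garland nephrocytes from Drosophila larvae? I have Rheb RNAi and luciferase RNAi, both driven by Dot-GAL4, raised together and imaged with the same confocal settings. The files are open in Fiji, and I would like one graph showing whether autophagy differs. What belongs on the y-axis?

Best answer: Plot whole-cell GFP relative to luciferase RNAi, with lower meaning more autophagy. Draw around each cell, measure mean green intensity, subtract background and average by larva. Divide by your luciferase larvae's mean.

Skip Analyze Particles and red/green ratios. These cells seem to chew through the reporter, leaving no big autophagosomes and no dependable red signal, so real induction could look like fewer spots.

It isn't well established, and results vary among labs. Run Tor RNAi (should fade) and Atg5 RNAi (should brighten) before believing your graph.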